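## A one-species library can give a two-species stool profile

E. coli can turn up in the stool DNA of germ-free mice given only a pooled mutant library of another species, made by conjugation. This happens even when the E. coli donor needs diaminopimelic acid (DAP) and the library is selected on antibiotic plates without it. If you assume these animals are monocolonised, you risk crediting one species with the effects of two.

This is known to happen with Bilophila wadsworthia libraries made using the donor MFDpir. With other recipients or donors, check whenever colonies are scraped together after a mating and given to germ-free animals.

## Why the antibiotic and qPCR give no protection

A donor that expresses the transposon's resistance gene resists the selecting antibiotic, so withholding DAP is the only selection against it. Recipient-specific qPCR confirms that your species is present, but cannot detect E. coli.

The likely explanation is that donor cells survive selection and enter the animals with the library. Cross-contamination with another E. coli strain is also possible.

## Look for E. coli in the inoculum and the animals

Plate the actual inoculum and stool from library-only animals with and without DAP, under conditions that exclude the recipient, such as aerobic incubation for a strict anaerobe. Include the donor as a positive control, and test any colonies for a donor marker such as pir.

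Shotgun taxonomic profiling of stool is also a workable way to find unexpected E. coli, although it detects DNA rather than live cells. Estimate each species' load by multiplying its relative abundance by the total cell count from flow cytometry.

If the inoculum contains the donor, the first thing to try is a second, independent counterselection that the recipient tolerates. Recheck purity before dosing to see whether it worked.

## Decide what you can credit to the recipient

The E. coli could alter metabolites or host responses, but detecting it does not tell you whether it does, or by how much.

If you find no E. coli in either the inoculum or the animals, proceed and report the detection limit. If you cannot test, write "animals given the library" and state that donor carryover was not excluded. If you find E. coli, report a mixed exposure, and reproduce key differences with a pure culture or a verified donor-free library before attributing them to the recipient.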